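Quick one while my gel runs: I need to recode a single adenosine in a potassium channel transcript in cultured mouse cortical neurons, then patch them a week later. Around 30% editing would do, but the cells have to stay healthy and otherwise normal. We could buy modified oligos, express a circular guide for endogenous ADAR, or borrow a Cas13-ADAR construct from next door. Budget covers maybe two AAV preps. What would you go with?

I'd use the circular guide, delivered by AAV with a fluorescent marker. Cortical neurons have their own ADAR, so you avoid the transcriptome-wide editing of an overexpressed deaminase, and you can see which cells to patch. Reaching 30% is plausible but depends on the site: UAG is ideal, while a G immediately 5' of the adenosine makes it much harder.

Before buying virus, screen four to six guides as plasmids in Neuro-2a cells, with a target minigene and cotransfected ADAR2 if needed. Start with U6-driven, ribozyme-circularised guides with 100 to 200 nucleotides of antisense and a central C opposite the target A. Sequence across the whole duplex, and suppress bystander edits with opposing Gs or small loops.

Spend one prep on the winner and one on a non-targeting control, in AAV1 or AAV-DJ. Transduce around DIV 4 to 7, trying 10,000 to 100,000 genomes per cell. If you can, allow 10 to 14 days before patching, because expression takes several days and the existing channel has to turn over. Self-complementary AAV helps if one week is fixed.

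Measure editing and transcript abundance in sister wells, since long guides can also cause knockdown. Include untreated cells, as some potassium channel transcripts, notably Kv1.1, are edited naturally. Compare resting potential and input resistance between untreated and control-virus cells to check health. Bulk editing of 30% can hide considerable variation between cells, so plan on extra recordings.

Modified oligos are the better choice if you have a validated design for this site or the timing is tight. They act sooner and can be taken up without transfection at roughly 1 to 5 µM, but finding an active, non-toxic design can be expensive. I'd borrow Cas13-ADAR only if endogenous ADAR can't edit the site, since it is awkward to fit into AAV and needs a catalytically dead control as well.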